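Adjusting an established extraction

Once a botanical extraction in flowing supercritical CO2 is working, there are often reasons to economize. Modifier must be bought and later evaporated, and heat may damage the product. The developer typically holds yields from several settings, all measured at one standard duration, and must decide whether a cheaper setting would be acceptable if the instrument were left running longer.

Base this decision on the cheaper setting's own extraction curve. It is tempting to regard the extractable amount as fixed, but solvent conditions can change the final level as well as the speed of approach. A model with one common plateau can then greatly overpredict recovery.

Collect timed fractions at both settings for at least twice the standard duration. Using a calibrated assay, plot cumulative yield per gram against F = flow × time / plant mass. Keep absolute units, since scaling each curve to its endpoint conceals differences in height. Fit Y = A(1 − exp(−kF)) with a separate plateau A and constant k for each setting.

Relative recovery equals the equal-time yield ratio multiplied by the weaker setting's gain from extra time. Once its curve has flattened, doubling adds only about a tenth. While it is rising, the gain can be much greater and may nearly close the gap.

Published experience is mixed, even within a species, so test each material. Prefer settings with a high plateau, and economize by stopping when it is reached.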